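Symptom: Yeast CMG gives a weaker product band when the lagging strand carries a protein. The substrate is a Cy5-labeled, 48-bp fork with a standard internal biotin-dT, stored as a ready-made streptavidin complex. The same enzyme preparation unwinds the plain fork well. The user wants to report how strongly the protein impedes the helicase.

Load CMG onto plain fork with ATPγS, attach the roadblock afterward, and add ATP with free biotin last. A ready-made complex can halve unwinding, seemingly by obstructing loading, so a faint band does not establish stalling. Compare both orders against a roadblock-free lane, and blame loading if only the ready-made complex inhibits.

Also substitute traptavidin or introduce a PEG4 spacer, since streptavidin escapes from standard biotin-dT in duplexes despite persisting on single strands. Verify retention by exposing the bound duplex to free biotin, without CMG, for the assay's time and temperature.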